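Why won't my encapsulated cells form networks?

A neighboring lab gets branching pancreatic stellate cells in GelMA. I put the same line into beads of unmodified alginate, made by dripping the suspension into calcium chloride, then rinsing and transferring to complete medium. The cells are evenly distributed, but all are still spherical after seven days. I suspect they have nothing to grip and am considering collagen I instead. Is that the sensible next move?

A cell becomes star-shaped by binding the surrounding matrix, pulling on it and making room for its processes. Plain alginate offers no integrin-binding sites, and mammalian proteases cannot cut it. Even healthy stellate cells therefore tend to remain spheres in it, just as you suspect.

There is another cause of roundness in gels like your neighbor's. When cells are present while LAP is activated by 405 nm light, many can die, apparently from the radicals involved. The precaution there is to incubate them with 5 mM N-acetylcysteine for two hours and wash it away before casting. Your beads set through calcium ions bridging the polymer chains. That reaction involves no radicals, so there is no reason to add the pretreatment. Collagen set by neutralization and warming should not need it either.

Go ahead with your plan as follows.

1. Check a few beads with a live/dead stain, as you would for any new encapsulation. Rough handling or a long stay in the calcium bath can still cost you cells.
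2. Keep acid-soluble collagen I on ice, add concentrated buffer or medium, and neutralize it according to the supplier's instructions. A final concentration near 2 mg/mL is a common starting point.
3. Harvest the cells normally and mix them in gently, keeping the density you used in alginate.
4. Dispense the mixture and leave it at 37 °C until set, usually 30 to 60 minutes. Then cover it with complete medium.
5. Make alginate beads from the same harvest, and image both cultures during the following week.

Living cells that branch in collagen but remain round in alginate would support your explanation that the matrix is responsible. The switch changes adhesion, degradability and mechanics together, so it will not isolate which matters most, but it is a straightforward route to networks.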